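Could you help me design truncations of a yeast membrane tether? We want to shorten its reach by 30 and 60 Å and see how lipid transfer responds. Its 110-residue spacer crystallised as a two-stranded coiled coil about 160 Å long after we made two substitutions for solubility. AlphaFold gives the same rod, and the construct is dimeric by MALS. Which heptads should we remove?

Establish the wild-type spacer's length before ordering deletions. Removing three or six heptads gives roughly your intended changes only if the helix is continuous. Your evidence also allows two hairpins bundled at half the length: the mass would be identical, and prediction and crystallisation can share a preference for a packing that does not dominate in solution. A central deletion could then remove the turn and even lengthen the tether.

1. Run MALS on both wild-type and substituted spacers over a tenfold concentration range, because solubilising changes can alter assembly.

2. Collect size-exclusion-coupled small-angle X-ray scattering (SEC-SAXS) on the wild-type dimer.

3. Take its length from the distance distribution, P(r). Fit ln[qI(q)] = constant − q²Rc²/2 in the linear range below qRc ≈ 1.3 for the cross-sectional radius.

4. If you get about 160 Å and 8–9 Å, and the rod fits the full curve, delete 21 and 42 residues and remeasure each variant.

5. If you get nearer 80 Å and 10–14 Å, fit a folded-back, four-helix model and rethink the series around it.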